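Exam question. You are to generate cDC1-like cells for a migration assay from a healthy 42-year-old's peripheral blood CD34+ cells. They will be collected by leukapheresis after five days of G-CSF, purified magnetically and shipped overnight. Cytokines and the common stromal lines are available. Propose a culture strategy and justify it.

Answer. Adult blood raises the question of whether standard conditions fit the source, since cells can stall in a system developed for another population. Non-mobilized progenitors can do so in cytokines or on OP9-only stroma, probably through inadequate growth support, and may need direct plating on human marrow stromal cells with OP9-hDLL1.

That difficulty concerns unmobilized donors, however, and G-CSF has mobilized this one. The established method was developed for such cells. Pre-expand them in cytokines, then differentiate them on OP9 mixed with OP9-hDLL1, without adding human stroma. Experience with feeders varies among laboratories, so verify the yield by routine counting, and sort XCR1+CLEC9A+ cells for the assay.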